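When does a blank result mean that nothing happens? A purified TANGO2-family protein mixed with oxidised heme can take hours to produce the absorbance peak that signals binding, possibly because it prefers reduced heme. A scan within the first hour can therefore label a binder a nonbinder.

Likewise, Toxoplasma parasites with faulty mitochondrial DNA repair can survive the drug atovaquone, yet grow too slowly to clear visible patches in host cells within the usual week. They are counted as dead unless given about twelve days. Both measurements close before the signal has arrived.

Now consider a typical request to our fiber facility.

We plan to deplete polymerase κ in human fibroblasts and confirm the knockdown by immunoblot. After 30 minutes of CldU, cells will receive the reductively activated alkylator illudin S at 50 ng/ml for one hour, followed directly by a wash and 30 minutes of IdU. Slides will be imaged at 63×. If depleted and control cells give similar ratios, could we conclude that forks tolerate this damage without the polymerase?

This design takes one early look at a process with a preliminary step, and such a look cannot separate absent from unfinished. The IdU pulse corresponds to the first scan or the one-week count, and shortened tracks to the peak or the patches. Similar ratios could therefore lead you to dismiss a polymerase that the cells need.

Replication continues to deteriorate for hours after illudin S is removed, probably because adducts take time to form. Please book about five hours, plus washes. Label with 25 µM CldU before treatment, wash out the drug after its hour, and wait three hours in plain medium before adding 250 µM IdU. Allowing this interval matters more than having the colors touch, so we will compare their length distributions separately. Bring matched vehicle controls and, to confirm drug activity, PCNA-K164R cells.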